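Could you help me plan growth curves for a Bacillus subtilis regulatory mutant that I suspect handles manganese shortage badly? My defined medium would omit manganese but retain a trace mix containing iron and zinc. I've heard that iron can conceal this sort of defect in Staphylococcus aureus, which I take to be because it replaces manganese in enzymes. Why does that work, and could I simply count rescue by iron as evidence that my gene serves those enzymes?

Omitting only manganese is the standard design, but it can make a sensitive mutant look normal. S. aureus ΔrsaC grows worse than wild type without manganese, iron and zinc, and 1 µM of either manganese or iron reverses that defect.

Your explanation is plausible, but the rescue doesn't demonstrate it. Iron may take manganese's place in enzymes that accept both. You would also see rescue if the defect required two simultaneous shortages and iron merely ended one. So rescue would not point you to particular enzymes, and whether your Bacillus mutant responds at all is something to find out.

First, make a base without the three metals. One option is Chelex-treated RPMI with 1% casamino acids, supplemented afterwards with 1 mM MgCl₂ and 100 µM CaCl₂. Check that it supports your wild type. Preculture both strains in it overnight and dilute 1:100 into the assay.

Next comes the comparison that matters most. Grow both strains in base alone, with 1 µM manganese, with 1 µM iron, with 1 µM zinc, and with your usual manganese-free mix. Look for a gap between the strains that manganese closes. If iron or the mix also narrows it, keep the candidate and work without iron. If it persists in the mix, your medium will do for this mutant, though others should still get an iron-free test before being dismissed.

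Finally, test specificity, since the base is short of several metals. One reasonable route is to restrict metals with calprotectin and ask whether your mutation worsens growth in a strain lacking its manganese importers, compared with that importer-deficient parent. Use defined medium, as rich broth can conceal the defect. Look also for a stronger manganese-starvation reporter signal. Normal cellular manganese would not disqualify the gene.

Start with the five-condition comparison, and leave enzyme substitution out of your conclusions for now.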